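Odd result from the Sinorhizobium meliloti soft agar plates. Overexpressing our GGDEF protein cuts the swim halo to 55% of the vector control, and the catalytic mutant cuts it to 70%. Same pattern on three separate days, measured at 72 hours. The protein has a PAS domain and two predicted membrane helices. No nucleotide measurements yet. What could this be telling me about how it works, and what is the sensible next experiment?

My best guess is that the protein reduces the halo in two ways, partly by making c-di-GMP and partly independently of its own catalysis. The mutant keeps about two thirds of the effect, so synthesis may be the smaller part, provided both versions accumulate equally.

The likeliest explanation for the remainder is the burden of overexpressing a membrane protein, since halos at 72 hours reflect growth as well as swimming and chemotaxis. More interestingly, the PAS or GGDEF domain could bind a partner, such as another cyclase, a phosphodiesterase or a motility regulator. An intact inhibitory site could also let it act as a c-di-GMP receptor. Residual activity is worth considering if the substitution was conservative, particularly as both aspartate and glutamate work at the motif's third position.

Next, measure c-di-GMP by LC-MS in the vector, wild-type and mutant strains, using three independent cultures induced as on the plates and normalizing to protein. Run growth curves in the same medium without agar, and a Western blot for both versions. If only the wild type raises c-di-GMP and growth is normal, you have a good case for a noncatalytic effect. If both raise it, suspect residual activity or stimulation of a native cyclase, possibly through pairing with the chromosomal copy, and repeat in a deletion of your gene. If neither does, a local pool remains possible. Slower growth points to burden, while less mutant protein could explain the gap between 55% and 70% by itself.

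While waiting, repeat the plates at lower induction, with an unrelated membrane protein as a control, and measure daily to get expansion rates. Look at swimming under the microscope and spot on Calcofluor too, because exopolysaccharide production and motility are often inversely regulated in S. meliloti.

If the mutant's effect survives those controls, delete the PAS and GGDEF domains separately to locate it, then look for partners by bacterial two-hybrid.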